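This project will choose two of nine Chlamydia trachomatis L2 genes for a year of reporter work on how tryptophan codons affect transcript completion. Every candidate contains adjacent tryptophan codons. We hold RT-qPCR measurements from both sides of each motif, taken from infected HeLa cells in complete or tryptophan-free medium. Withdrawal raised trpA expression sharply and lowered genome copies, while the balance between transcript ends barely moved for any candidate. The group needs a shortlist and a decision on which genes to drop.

No gene will be dropped using the existing data. Medium withdrawal can derepress trpRBA and drive persistence while leaving even ytgCR without polarity, meaning a selective loss of downstream RNA. Ranking these flat values could amount to ranking noise.

1. We will collect new RNA after treatment with 120 µM indolmycin from 8 to 28 hours after infection. This inhibitor of tRNA charging competes with tryptophan, so it will be given in tryptophan-free medium. Controls will receive replete medium or tryptophan-free medium plus vehicle.

2. A confirmation arm will receive interferon-gamma, with dose and timing titrated from a starting dose of 0.5 ng/mL in HEp-2 cells. It will have its own untreated control.

3. For each motif, flanking assays of 95–105% efficiency will give R = 2^(Ct5′ − Ct3′). We will divide treated R by control R within each biological replicate.

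4. An arm will qualify for ranking only if ytgD:ytgA falls relative to its control. A low value alone is insufficient, since ytgD normally sits at least fivefold below ytgA. Neither trpA nor genome counts can substitute. We will retain indolmycin regardless, because polarity across an operon does not guarantee polarity inside a gene.

5. Similarly spaced assays in groEL_1, which lacks tryptophan codons, and ompA, which lacks consecutive ones, will test specificity. Long exposure may affect ompA, so a pilot will identify the shortest treatment that shifts the positive control.

6. Parallel wells will receive 25 µg/mL bicyclomycin for the last four hours to probe Rho involvement. Recovery of ytgD:ytgA will verify drug activity. Failure to rescue a candidate will not exclude termination.

7. We will shortlist the largest reproducible, specific decreases in qualifying arms.

There may be fewer than two, as even three consecutive tryptophan codons need not cause polarity. Evidence for the treatment difference is thin, and our vehicle comparison will check it. Assigning causation will require codon mutations, and these ratios cannot distinguish termination from decay.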